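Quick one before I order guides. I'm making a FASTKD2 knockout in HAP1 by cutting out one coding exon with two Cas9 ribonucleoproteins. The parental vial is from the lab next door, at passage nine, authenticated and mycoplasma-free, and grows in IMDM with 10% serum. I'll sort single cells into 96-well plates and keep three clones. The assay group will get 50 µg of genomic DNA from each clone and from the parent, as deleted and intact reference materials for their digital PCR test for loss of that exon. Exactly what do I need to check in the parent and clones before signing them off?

We're supplying DNA, so what matters is which sequences end up in each tube. Residual protein or a respiratory defect won't alter an exon call, although slower growth could delay the harvest. Identity and mycoplasma are covered, passage nine is unremarkable, and washing the cells removes serum carryover. Ribonucleoproteins also spare us an integrating plasmid.

HAP1 cells readily become diploid, but doubling the whole genome leaves the exon-to-reference ratio unchanged, so we don't need haploid clones. A cell that was already diploid at editing could retain an intact allele, and a sorted well could contain two founders. Either would leave exon sequence that we can test for directly.

Then there's what Cas9 produces besides the deletion, namely a free fragment containing our exon. It can go back in inverted or, occasionally, land elsewhere. A clone with a distant insertion could have a perfect deletion junction and no functional protein, yet still read positive in the digital PCR. Flanking PCR alone therefore can't qualify a negative reference. An amplicon wholly inside the excised segment, covering the assay's exon target, detects that sequence wherever it sits, and catches retained alleles and mixed wells too. Sequencing the parent establishes that our positive material is intact, with no variants under the guides or assay oligos.

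We can go ahead confidently. Sequence the parent across the exon, guide sites and assay sites, and sequence each clone's deletion junction. On the final DNA lots, run exon-internal qPCR alongside the assay group's reference locus, with a no-template control. Sign off 50 µg, measured fluorometrically, when the parent is intact and exon-positive, each clone has a clean junction and no exon signal above background, and the reference amplifies in all four.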